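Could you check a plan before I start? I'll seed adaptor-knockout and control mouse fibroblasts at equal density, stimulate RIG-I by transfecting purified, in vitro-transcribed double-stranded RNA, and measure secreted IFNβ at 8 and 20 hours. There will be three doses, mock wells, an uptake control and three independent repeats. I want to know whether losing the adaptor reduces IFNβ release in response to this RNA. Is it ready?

Comparing genotypes with a single trigger makes me ask whether that trigger also meddles with the response, since this might hide a partial defect. Wild-type Sendai virus, for instance, induces normal interferon in fibroblasts lacking TRAF6, a real contributor, possibly because of its antagonist proteins. A negative result with that virus needs other stimuli and tests of NF-κB and IRF7.

Your purified RNA, however, involves no infection and supplies no viral proteins. You are also asking only about IFNβ release after this RNA, which is exactly what you measure. Run the experiment as written, compare the genotypes at each dose and time, and report the difference with its uncertainty across the three repeats.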